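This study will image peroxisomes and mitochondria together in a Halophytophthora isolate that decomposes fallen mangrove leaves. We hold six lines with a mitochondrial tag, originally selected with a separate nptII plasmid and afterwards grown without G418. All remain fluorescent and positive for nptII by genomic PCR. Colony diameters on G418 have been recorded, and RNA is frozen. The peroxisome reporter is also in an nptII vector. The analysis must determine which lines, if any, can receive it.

A resistance gene can remain in the genome after its expression has stopped. We will therefore classify lines by transcript and growth, since excluding every PCR-positive line could discard usable recipients. In Phytophthora sojae, a fully silent nptII copy permits selection of a new one. That evidence is slim and comes from another organism, so we will validate each line here.

The main exclusion will be partial silencing, which lets many untransformed cells through selection. Any growth at the G418 concentration that stops our wild type will exclude a line, however small the colony. So will any nptII signal by RT-PCR. A negative reaction will count only if actin amplifies and a resistant line gives the nptII product.

Remaining lines will be protoplasted and regenerated without plasmid. Eligibility requires good recovery on plain medium and no colonies on G418. Eligible lines will receive the reporter at that same concentration, with another no-plasmid control alongside. If it stays clear, colonies will be scored as probable transformants, pending purification, genotyping and reporter expression. If background persists after further subculture, we will change markers.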